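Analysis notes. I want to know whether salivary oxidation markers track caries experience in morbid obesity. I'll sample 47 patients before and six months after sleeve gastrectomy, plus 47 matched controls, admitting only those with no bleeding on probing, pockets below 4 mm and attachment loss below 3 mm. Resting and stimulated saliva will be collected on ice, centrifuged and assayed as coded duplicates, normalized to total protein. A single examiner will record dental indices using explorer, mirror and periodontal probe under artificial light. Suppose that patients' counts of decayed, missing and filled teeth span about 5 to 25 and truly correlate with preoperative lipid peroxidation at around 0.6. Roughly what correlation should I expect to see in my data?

The observed correlation depends on how measurement error compares with the real spread among patients. Counts spanning 5 to 25 imply a standard deviation of roughly 5 teeth. Visual and tactile scoring can vary over borderline lesions, but missing and filled teeth are easy to count, so a single examiner's error is plausibly about 1 tooth. That sets an error variance of 1 against a true variance of 25, lowering 0.60 only to about 0.59. Pulling it down to 0.4 would take errors of 5 or 6 teeth per patient, which is implausible. The counts also sit clear of zero and the ceiling of 28 to 32, so the scale does not saturate.

Noise in the salivary measurement is the other consideration. Duplicate assays with protein normalization might carry roughly 10% error, against perhaps 30 to 40% variation between patients. That reduces the correlation by about another 3 to 5%. Day-to-day variation could trim it somewhat further if the target is each patient's usual level, while cold collection and the periodontal criteria limit oxidation after sampling and contamination from bleeding gums.

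The expected correlation is therefore roughly 0.55, close to the true 0.6. With 47 preoperative patients, sampling variation matters more than examiner error: an observed 0.55 would have a 95% confidence interval of about 0.3 to 0.7. A clear, moderately strong positive association should be visible.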